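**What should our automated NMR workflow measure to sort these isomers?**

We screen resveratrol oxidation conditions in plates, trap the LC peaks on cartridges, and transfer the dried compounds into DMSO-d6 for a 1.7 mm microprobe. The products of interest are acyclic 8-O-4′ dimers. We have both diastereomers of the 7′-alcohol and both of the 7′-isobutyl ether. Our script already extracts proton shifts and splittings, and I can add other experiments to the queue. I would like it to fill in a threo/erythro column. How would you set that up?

**Best answer**

Have the script compare carbon shifts within each pair. A cutoff on the H-7′/H-8′ splitting will produce meaningless labels, because the familiar neolignan gap disappears for these compounds in DMSO-d6. Your alcohols will both come out slightly over 6 Hz, and the ethers will be just as hard to distinguish despite having no 7′-hydroxyl. Averaging among rotamers is the probable explanation. Adding ROESY will not solve it.

I would build the workflow this way.

1. Pair the samples by their C-7′ substituent, so that an alcohol is never ranked against an ether.

2. Acquire carbon data under identical conditions for both partners. You must resolve a few tenths of a ppm, which a fast screening HSQC may not do. Pool several trappings for a direct carbon spectrum, or improve the resolution in the indirect dimension.

3. Identify the signals through HSQC and HMBC. C-7′ is near 76 ppm and C-8′ near 84 ppm in the alcohols, whereas they are near 84 and 82 ppm in the ethers. A script that assumes a fixed order will swap them.

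4. Enter "provisional threo" for the partner in which both carbons have higher shifts, usually by 0.5–1 ppm, and "provisional erythro" for the other. Restrict any library lookup to the same solvent, since solvent effects can exceed the isomer difference.

5. Repeat the alcohol pair in acetone-d6 and extract the splitting from H-8′, which avoids the extra hydroxyl coupling at H-7′. Expect roughly 7.0 Hz for threo and 5.8 Hz for erythro. The larger value should belong to the sample with the higher carbon shifts.

6. Flag disagreements and unpaired samples as tentative.

The acetone check is thinly supported for alcohols and untested for ethers, so review those spectra yourself. The column will give relative configurations based on NMR precedent, without crystallographic proof.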